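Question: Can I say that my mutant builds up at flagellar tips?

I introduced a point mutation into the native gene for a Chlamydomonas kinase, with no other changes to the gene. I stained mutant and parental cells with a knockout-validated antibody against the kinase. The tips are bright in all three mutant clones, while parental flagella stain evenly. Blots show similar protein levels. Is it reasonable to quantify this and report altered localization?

Best answer: Yes. This pattern would need another control if it came from an overproduced fluorescent fusion. A weakly self-associating tag may trap just the mutant, so you would repeat the comparison with an unrelated monomeric tag. But you stained untagged protein made from its own locus, and there is no tag to hold it there.

Go ahead and calculate (tip − background)/(shaft − background) from mean intensities. Compare the genotypes against the variation between clones, and report the altered localization if the difference holds.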